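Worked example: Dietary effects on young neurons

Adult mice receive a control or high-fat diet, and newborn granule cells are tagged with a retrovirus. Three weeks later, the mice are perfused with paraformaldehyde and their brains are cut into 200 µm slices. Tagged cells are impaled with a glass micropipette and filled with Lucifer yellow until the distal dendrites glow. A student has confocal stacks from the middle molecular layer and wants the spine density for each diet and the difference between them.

Pipette filling of immature granule cells calls for a check on when the tissue was fixed. If such cells are patched alive in acute slices and fixed afterward, their spine density can be a little over half the perfused value, even with intense labeling and despite the tendency of sliced CA1 to add spines. Ratios between treatments are then more portable than the densities themselves.

Here the animals were perfused before any cutting or filling. The spines were already fixed in place, so no living dendrite could react to the blade or the pipette. The ordinary analysis applies.

Working blind to diet, the student counts spines on each segment and divides by its length traced in three dimensions. She excludes incompletely filled dendrites by a rule set beforehand and confirms that brightness is comparable between groups. She averages segments within cells and cells within mice, then compares diets with the mouse as the unit. She reports both densities as measured, along with their difference, its confidence interval and the labeling method.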